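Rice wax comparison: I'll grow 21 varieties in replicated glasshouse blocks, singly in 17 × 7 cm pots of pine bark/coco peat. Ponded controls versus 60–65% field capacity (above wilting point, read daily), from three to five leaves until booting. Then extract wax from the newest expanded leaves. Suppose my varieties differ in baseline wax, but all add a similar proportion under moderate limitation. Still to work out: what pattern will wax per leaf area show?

Let's write wax per area as each variety's baseline multiplied by a shared response factor, then ask what could distort that.

We have small pots, roughly 0.65 litres, so could the limitation become damaging drought? To reverse the pattern, we would need repeated severe drying that injures leaves while they expand and deposit wax. Large plants near booting will draw water down fastest, but moisture is read daily and held above wilting point, and coco peat retains water well. We are also sampling the newest expanded leaves, which formed under treatment. Adjustment is therefore likelier than injury, with rolling that persists overnight as our warning sign.

Next we look at the denominator, because water-limited leaves may be smaller. The same wax over 10% less area would read about 11% higher. That would reinforce the increase, and it would only reorder varieties if differences in shrinkage rivalled their baseline differences.

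So we expect more wax per leaf area under limitation in all 21 varieties, with their ranking largely preserved. Waxier varieties will gain more in absolute terms. If we plot limited against ponded values, the points should lie near a line through the origin with a slope above one. On a log scale, we should see variety and watering effects with little interaction.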